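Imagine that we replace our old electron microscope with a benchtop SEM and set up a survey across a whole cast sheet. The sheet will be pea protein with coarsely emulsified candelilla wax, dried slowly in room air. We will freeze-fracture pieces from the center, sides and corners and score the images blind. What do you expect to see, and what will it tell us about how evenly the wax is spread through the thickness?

A fracture face can look continuous by SEM even when the film shows layers optically. So expect compact material with embedded globules in your survey, and expect extra locations and blind scoring to leave the question open. Make this kind of film with stained wax, view a section by differential interference contrast, and you see three layers.

Why? Perhaps SEM, which mostly records relief, makes different zones look alike. Perhaps the optical procedure adds bands of its own.

Here is how we proceed. We put Sudan Red III in the wax before making the emulsion, and we cast a second sheet with no lipid. We mark their air sides, cut them alike and examine them by differential interference contrast at 200×. In bright field, we compare edge color with core color on evenly thick slices. Then we take both sheets to the SEM for their upper faces at 1000× and lower faces at 2500×.

If an edge is redder, we report probable wax enrichment there. If the red is uniform and neither face appears coated relative to the control, we call the wax dispersed.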